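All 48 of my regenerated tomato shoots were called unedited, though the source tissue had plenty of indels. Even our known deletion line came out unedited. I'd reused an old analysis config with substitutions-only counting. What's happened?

The old config is almost certainly responsible. Cas9 mostly makes indels, which substitutions-only counting ignores, so even your known deletion line looks unedited. You shouldn't need to resequence.

1. Keep all 48 shoots, and rerun the raw reads with insertions and deletions counted. In CRISPResso2, remove the ignore_insertions and ignore_deletions options. I'd ignore substitutions instead, since they are mostly PCR or sequencing errors.
2. Check that the amplicon, guide and counting window belong to this target, as those may be left over too.
3. Run the deletion line, source tissue and a wild type first, then the shoots once those come out correctly.

If the deletion line still fails, view its reads in IGV. A visible deletion points to remaining settings, while wild-type reads suggest a sample mix-up or contamination.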